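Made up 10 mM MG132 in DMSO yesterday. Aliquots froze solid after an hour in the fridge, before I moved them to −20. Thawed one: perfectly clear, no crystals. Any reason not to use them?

No, they're fine to use. DMSO freezes at about 18.5 °C, so it is expected to go solid in the fridge, and an hour there before moving to −20 °C won't have harmed the MG132. A clear solution with no crystals after thawing is just what you want.

Keep the aliquots tightly capped and let each reach room temperature before opening, since DMSO absorbs water from the air. Vortex and spin briefly before pipetting. Suppliers commonly suggest using solutions within about a month at −20 °C, so move any you want to keep longer to −80 °C. The one you thawed can be refrozen, but mark it and use it first.

For a typical 10 µM treatment, add 1 µl per ml of warm medium and mix straight away so that it doesn't precipitate locally. Give your controls the matching 0.1% DMSO. Four to six hours is enough to stabilize most short-lived proteins.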